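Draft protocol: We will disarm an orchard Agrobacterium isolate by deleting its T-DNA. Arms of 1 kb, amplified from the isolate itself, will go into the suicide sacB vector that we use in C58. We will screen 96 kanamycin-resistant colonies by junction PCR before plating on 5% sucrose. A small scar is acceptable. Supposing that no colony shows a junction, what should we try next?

Comments: Mismatched arms would be the obvious suspect, but yours come from the target strain. More telling is where the procedure would have stalled, at the event on which all later steps depend. Selection can enrich only what already exists.

Here that event is the first crossover, and the colonies could merely be natively resistant. For reasons unknown, suicide donors that integrate in one Agrobacterium strain can give no crossovers in another, so more colonies or more sucrose would waste weeks. A replicating donor should allow recombination more time, though it has been shown to help in only one strain.

1. Confirm that untransformed cells are spectinomycin-sensitive.
2. On a borderless pVS1 backbone bearing sacB and eforRed, put an FRT-flanked cassette of spectinomycin resistance and sfGFP between your arms.
3. Electroporate, and select on 100 µg/mL spectinomycin for three days at 28°C.
4. Grow eight colonies separately overnight without antibiotics.
5. Plate on M9 with spectinomycin and 10% sucrose, and restreak green colonies that lack red.
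6. Verify by PCR from outside both arms, then remove the cassette with Flp.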